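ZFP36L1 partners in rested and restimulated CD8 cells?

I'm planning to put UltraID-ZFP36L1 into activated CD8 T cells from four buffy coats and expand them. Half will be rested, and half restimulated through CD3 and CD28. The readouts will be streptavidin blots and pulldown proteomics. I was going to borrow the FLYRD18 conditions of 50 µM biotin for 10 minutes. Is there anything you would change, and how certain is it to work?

Best answer: Change the labeling to 500 µM biotin for 16 hours at 37°C. The FLYRD18 conditions don't give clear labeling in expanded primary human T cells, so copying them risks all four preparations.

As for certainty, the longer recipe does work with your bait in expanded human T cells, both rested and reactivated. It cannot guarantee your particular batch, and it will do nothing if the fusion is missing. Verify expression first and fix the vector or transduction if necessary.

For each activation state, run UltraID-GFP, which gives more specific bands than the unfused enzyme. Also keep a transduced culture with no added biotin and an equal amount of DMSO. Medium containing about 50 nM biotin is fine, and that culture will reveal any background.

You will be summing neighbors over the whole 16 hours. To follow the response to restimulation, give separate cultures 500 µM for 2 to 3 hours. The proteomics is usable, though bait and control profiles separate only slightly overall. For your two-state comparison, use the full 16 hours.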